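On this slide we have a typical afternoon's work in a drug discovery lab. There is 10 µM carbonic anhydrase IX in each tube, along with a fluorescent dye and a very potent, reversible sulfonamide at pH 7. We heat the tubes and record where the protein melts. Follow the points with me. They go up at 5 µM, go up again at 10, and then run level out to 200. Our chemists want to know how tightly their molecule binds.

You will be tempted to fit everything. But at equilibrium, extra ligand should keep buying extra stability. When it buys none, the software can only conclude that binding is weaker, and your Kd may come out ten or more times too large. We suspect that picomolar ligands let go too slowly to keep pace with the heating, although that explanation is untested.

So pin your ligand-depletion curve to two places, the melting temperature without inhibitor and the first saturated point, here 10 µM. Hold the unfolding parameters and binding enthalpy constant, and solve for Kd. The level stretch stays on the graph but gets no weight. Everything now rests on locating one-to-one, so measure your active protein and crowd your doses around it.

Should you believe the number? Experience with this shortcut is narrow, so test it. Loosen the binding by going to pH 5, and repeat with unfolding parameters measured there. For each pH, multiply Kd by the fraction of sulfonamide that is deprotonated and the fraction of enzyme carrying water on its zinc. Both come from the pKa values. You now have two intrinsic constants. A match within about a factor of two shows consistency, though it cannot prove accuracy.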